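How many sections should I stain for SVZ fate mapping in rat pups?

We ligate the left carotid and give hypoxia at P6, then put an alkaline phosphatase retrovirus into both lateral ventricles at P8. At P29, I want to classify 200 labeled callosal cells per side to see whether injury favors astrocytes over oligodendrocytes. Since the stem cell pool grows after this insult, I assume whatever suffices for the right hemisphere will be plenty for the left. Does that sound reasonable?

Sizing the job on the control side and comparing percentages is customary, but it will probably leave you short of injured cells and can exaggerate astrocyte production. Your vector marks accessible cells dividing around P8. Most are progenitors, which the insult has just depleted. Stem cells survive and multiply, but they are a small minority.

Harvest a few pups 48 hours after injection and calculate R as left labeled cells divided by right labeled cells. Budget about 1/R times as much left tissue, adding animals if necessary. The evidence comes from small groups in one model, so trust your own pilot for the size. Include hypoxia-only shams to check the right side as a baseline.

At P29, recalculate R in the callosum from equivalent sampling. Give counts alongside percentages, using count ratio = R × (left fraction / right fraction). If R were one half, a doubled astrocyte share would mean no additional labeled astrocytes. Even a real increase would not prove fate switching, because selective death can change which founders get labeled.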